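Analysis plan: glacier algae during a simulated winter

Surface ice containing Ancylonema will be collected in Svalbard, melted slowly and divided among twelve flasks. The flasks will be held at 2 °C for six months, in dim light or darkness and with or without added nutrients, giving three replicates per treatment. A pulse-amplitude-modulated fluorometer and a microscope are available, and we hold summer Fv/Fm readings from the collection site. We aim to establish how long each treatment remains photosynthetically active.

The primary outcome will be measurable electron transport in a rapid light curve. Agreement with summer Fv/Fm will not qualify, however consistent the replicates, because values around 0.5 can outlast detectable transport.

Sampling will occur on day zero, weekly for six weeks, and then monthly. After ten minutes of dark adaptation, we will measure Fv/Fm and apply nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹, confirming saturation on fresh material.

For each irradiance E, relative transport will be rETR = 0.5 × E × (Fm′ − F)/Fm′, where F and Fm′ are fluorescence before and during the saturating pulse. Responsive curves will be fitted to rETR = E/(aE² + bE + c), and rETRmax = 1/(b + 2√(ac)) will be compared with day zero. Unresponsive samples will be scored as undetectable, without implying death, once a filtered blank and active algae have validated the instrument.

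Photophysiology will be compared between treatments only at dates with measurable transport. Samples missing a curve will support statements about persisting variable fluorescence alone.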